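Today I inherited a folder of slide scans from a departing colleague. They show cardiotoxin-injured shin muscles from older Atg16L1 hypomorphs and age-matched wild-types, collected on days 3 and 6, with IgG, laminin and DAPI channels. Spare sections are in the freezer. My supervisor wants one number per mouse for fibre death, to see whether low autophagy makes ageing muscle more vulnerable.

Fibres light up when IgG crosses a breached sarcolemma, fatal or otherwise. In hypomorphs, much of the section could be positive, even with internalised dystrophin, and still recover. My number should therefore be 100 × infiltrated positive fibres / all fibres. Positives of normal size and shape, with peripheral nuclei and no infiltrate nearby, get their own "leaky" column.

Survival rests on sparse evidence, so I'll inspect that territory at day 6. Full-sized, IgG-negative, peripherally nucleated fibres would reassure me. Small, centrally nucleated ones, confirmed by embryonic myosin staining, would mean replacement.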